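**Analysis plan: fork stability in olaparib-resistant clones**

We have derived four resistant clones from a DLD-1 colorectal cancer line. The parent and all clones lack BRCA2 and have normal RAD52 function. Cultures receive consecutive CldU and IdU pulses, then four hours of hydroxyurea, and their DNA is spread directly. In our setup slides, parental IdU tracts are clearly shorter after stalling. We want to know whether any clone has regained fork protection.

**Choice of assay.** Direct spreading can miss degradation when one labelled strand survives and keeps the tract visible. That concern arises when RAD52 is impaired, or when nascent single-stranded DNA accumulates without shortening, and it calls for S1 nuclease digestion before spreading. Our cells are BRCA2-deficient with working RAD52, a background in which both strands are lost, and the parent already shows the shortening. We will therefore use conventional spreads without S1.

**Conditions.** Each line will be tested unstalled, stalled, and stalled with 50 µM mirin to inhibit MRE11. BRCA2-proficient DLD-1 cells will provide the protected reference.

**Measurement.** A scorer blind to the samples will measure both segments of dual-labelled fibres. We will calculate the median IdU/CldU ratio per condition in each of three independent experiments, treating the experiment as the unit of replication.

**Decision.** Fractional loss will be calculated as 1 − (stalled ratio ÷ unstalled ratio). A clone will count as having regained protection if its loss is consistently below the parent's and close to that of the reference. Mirin rescue in the parent will serve as the check on MRE11 dependence.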